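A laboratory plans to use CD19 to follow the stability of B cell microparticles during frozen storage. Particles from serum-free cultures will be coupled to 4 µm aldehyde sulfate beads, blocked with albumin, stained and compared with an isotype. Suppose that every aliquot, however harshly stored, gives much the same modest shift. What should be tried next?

The readout totals everything that retains the probe, while the blank uses another probe. In such assays, sticking to the support or specimen can create a floor that looks like persistent target. Here, anti-CD19 held by latex or membranes could make damaged batches seem stable.

First test the antibody on blocked, particle-free beads, since blocking is not dependable everywhere. If background persists, try staining about 15 µg of particle protein in 100 µl for 15 minutes. Wash at 20,000 × g for one hour, resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Treat antibody alone likewise.

Even then, antigen-free microparticles can stain above both isotype and empty beads. With either order, include equal amounts of particles from confirmed CD19-negative cells, identically prepared, stored and stained, and follow only the signal that consistently exceeds theirs by more than their variation.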